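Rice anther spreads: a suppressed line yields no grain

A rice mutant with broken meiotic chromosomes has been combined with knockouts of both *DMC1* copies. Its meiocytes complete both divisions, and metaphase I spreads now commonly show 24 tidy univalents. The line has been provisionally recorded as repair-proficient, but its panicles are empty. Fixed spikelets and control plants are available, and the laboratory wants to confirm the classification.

Rescore the line at anaphase II to early telophase II before accepting that classification. Univalents can conceal breaks until sister chromatids separate, probably because cohesion keeps the pieces together. This expectation comes from Arabidopsis, so compare both divisions in your rice.

Count fragments in about 50 such cells per genotype across several plants, including wild type and both parental lines. Compare grain set with the DMC1-deficient parent, since univalents alone cause severe sterility. If late fragmentation clearly exceeds that parent's, record repair as still defective.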